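When does a blank on a brain map mean that nothing happened? Equipment for recording brain waves, probably its cables, can darken part of a functional MRI image. Software that excludes dim areas then drops real cortex, which looks inactive. Loosening the statistics cannot help, because the region was never tested.

Any entry requirement based on ordinary cases can hide unusual ones from every later analysis.

Exercise.

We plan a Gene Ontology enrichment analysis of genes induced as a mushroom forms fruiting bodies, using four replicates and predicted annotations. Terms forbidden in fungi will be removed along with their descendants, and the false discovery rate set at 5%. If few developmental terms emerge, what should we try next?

Solution. The removal acts as the brightness mask, and fungal processes beneath headings defined for other organisms would be the darkened cortex. Raising the rate to 10% could not retrieve them. Such losses occur in plants, where the root term epidermal cell fate specification falls under a heading that has been marked non-plant. In fungi they are a suspicion, so first list any experimental fungal annotations that the filter deletes.

If valid ones appear, stop cutting branches. Pool experimentally supported terms across fungi, then add fungus-only terms and all ancestors. Inspect constraint conflicts individually, keeping real fungal processes. Replace each prediction outside the set with its most specific allowed ancestors, and rerun the enrichment, remembering that mushroom development may be thinly annotated even then.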